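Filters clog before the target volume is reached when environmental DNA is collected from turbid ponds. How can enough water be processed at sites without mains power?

I would switch to high-area enclosed capsule filters with pores of about 1 to 5 µm and run them with a peristaltic pump driven by a cordless drill or 12 V battery. Capsules with hundreds of square centimetres of membrane pass far more water than a 47 mm disc or Sterivex. Much animal eDNA is in cells or attached to particles, so the extra volume usually offsets the coarser pores. Bacterial surveys still need 0.2 µm.

Pool 10 to 20 subsamples from around the pond, taken just below the surface with a pole so that the bottom stays undisturbed, and aim to filter 1 to 2 litres or more. Pump slowly, stay within the filter's pressure rating and stop when flow falls to a drip. Carry a spare battery and a hand pump.

If capsules cost too much, split the sample across three or four smaller filters and pool the extracts. Glass fibre discs are cheap and tolerate sediment well, while a syringe in a caulking gun works for cartridges at remote sites. Where algae or debris cause the blockage, add a 50 to 200 µm mesh or a 10 to 20 µm prefilter, and extract the prefilter too because it retains DNA. Neither helps much with fine clay. For nearly unfilterable water, take it back on ice to centrifuge within 24 hours, extracting the pellet and filtering the supernatant. Alternatively, preserve replicate 15 ml samples with 1.5 ml of 3 M sodium acetate and 33 ml of ethanol, accepting lower sensitivity.

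Push air through finished filters and add Longmire's buffer or ethanol for transport without a freezer. Record the actual volumes, use clean tubing for each pond and include a field blank. More muddy water also means more PCR inhibitors, so use an inhibitor removal step and a spiked internal control before trusting negatives. Try the setup at your worst pond before buying in bulk.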